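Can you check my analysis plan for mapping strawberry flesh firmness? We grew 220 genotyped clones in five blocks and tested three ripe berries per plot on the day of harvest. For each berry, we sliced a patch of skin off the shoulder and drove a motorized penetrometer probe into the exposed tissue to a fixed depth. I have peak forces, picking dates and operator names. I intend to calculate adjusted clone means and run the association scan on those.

Your plan is sound. Instrument readings are a concern when an intact strawberry is gently compressed, which may mix skin, flesh, size and turgor and can capture less genetic signal than separate hand scores. Your probe entered exposed flesh, so it measured the tissue you want to map. Destructive penetrometers are an established way to find firmness loci, and you have no need to add a scoring panel.

Fit force = clone + picking date + operator + error, with clone fixed and date and operator random. Check those random terms and block with likelihood ratio tests. Use the adjusted clone means, weighted by replication, in a scan that accounts for relatedness.

Refit with clone random to report H² = Vg/(Vg + Ve/r), where Vg is variance among clones, Ve is residual variance and r is the number of replicates. If the trait appears to involve many loci, build a genomic prediction model and assess it over about 100 random 80:20 splits. Report your associations as loci for flesh firmness.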